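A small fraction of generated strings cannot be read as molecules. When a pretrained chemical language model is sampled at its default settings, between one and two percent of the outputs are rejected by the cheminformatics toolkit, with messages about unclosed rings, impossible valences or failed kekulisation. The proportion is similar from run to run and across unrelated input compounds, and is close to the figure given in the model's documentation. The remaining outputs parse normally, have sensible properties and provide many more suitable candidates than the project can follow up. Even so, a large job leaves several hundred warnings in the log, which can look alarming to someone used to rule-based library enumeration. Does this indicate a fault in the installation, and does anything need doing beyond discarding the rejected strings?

No, the installation is behaving normally, and discarding the rejected strings is all you need to do. A steady failure rate of one to two percent that matches the documentation is what a healthy model produces.

A chemical language model writes each string one token at a time by sampling from learned probabilities. Nothing forces it to obey chemical rules, so it occasionally leaves a ring open, gives an atom too many bonds or writes an impossible aromatic system. Rule-based enumeration joins valid fragments in predefined ways, which is why it rarely produces such messages. The rejects do not cast doubt on the molecules that parse.

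Keep the default settings. Lowering the temperature may improve validity slightly but costs diversity, and repairing strings is not worthwhile when there are already more candidates than the project can use.

For a quieter log, suppress the messages during parsing and print one line giving the numbers generated and rejected. In RDKit, call RDLogger.DisableLog("rdApp.error") before that step and the matching EnableLog afterwards, so other errors remain visible. The rate only needs another look if it rises sharply.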